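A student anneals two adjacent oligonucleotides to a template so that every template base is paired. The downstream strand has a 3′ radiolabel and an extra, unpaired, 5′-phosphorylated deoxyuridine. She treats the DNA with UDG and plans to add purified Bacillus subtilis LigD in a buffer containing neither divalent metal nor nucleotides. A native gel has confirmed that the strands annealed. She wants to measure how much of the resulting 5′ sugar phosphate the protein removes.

**Question 1. Must she supplement the buffer to see activity?**

No. Supplements matter when this enzyme is given DNA cut by UDG and APE1. That treatment leaves a one-nucleotide gap, which LigD apparently has to fill, using Mn²⁺ and the templated nucleotide, before it releases 5′-deoxyribose phosphate (dRP). Her strands already cover every template base, so the upstream 3′ end abuts the downstream duplex and the dRP dangles from a nick. There is nothing to synthesise, and the cleavage itself is independent of metal. Manganese would improve release and permit ligation, but her plan is sound as it stands.

**Question 2. How should she carry out the measurement?**

She should mix about 60 nM LigD with 0.5–1 nM DNA and incubate for 30 minutes at 30°C, alongside an identical tube lacking LigD. She then chills both, adds fresh NaBH₄ to 100 mM to preserve unreleased dRP, and separates the strands on a 20% polyacrylamide gel containing urea.

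The released fraction is the product signal divided by the sum of product and remaining dRP substrate. Without metal she should expect mainly the 5′-phosphate product, although any adenylated or ligated material also belongs in the product total. A ligated band should count only if it survives alkali. The tube lacking LigD supplies the correction for spontaneous loss and unprocessed DNA.

**Question 3. How can she show that any activity belongs to LigD?**

She can add borohydride while the enzyme is acting on this same substrate, trapping the covalent intermediate, and examine it by SDS-PAGE. Comparing LigD before and after removal of its affinity tag should reveal a shift in the labelled adduct, whereas a contaminant's adduct would stay put. A ligase-dead mutant would be a poor negative control because its lyase may still work.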